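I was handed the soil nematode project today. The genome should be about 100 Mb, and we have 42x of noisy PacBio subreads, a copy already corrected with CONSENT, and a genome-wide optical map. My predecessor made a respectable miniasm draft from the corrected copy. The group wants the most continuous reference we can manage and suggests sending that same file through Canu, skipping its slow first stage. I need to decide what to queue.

The choice that matters most is Canu's input. Reads that suit miniasm can still fail in Canu. At this genome size, using CONSENT in place of Canu's correction could make NGA50 ten to thirty times smaller and cost me a third of the assembly. Leftover errors might trip Canu's stricter filters, but that explanation is untested. Evidence from real reads is thin, so I will judge whole pipelines on our own data.

1. I will run full Canu on the raw subreads.
2. I will run miniasm on raw reads, polish the result, and compare it with the inherited draft, since prior correction can fragment miniasm assemblies too. I must check base accuracy, because unpolished miniasm contigs keep their reads' errors.
3. I will use the entire real dataset. A small test genome could hide the damage, and a simulation could favor Canu when miniasm would really win.
4. I will compare total length and length in contigs over 50 kb with 100 Mb. Both should come close. With a suitable reference I will add NGA50 and misassemblies, and otherwise I will use NG50. If anyone's shortcut Canu run collapses, I will restart from raw reads before touching parameters.

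The map comes last, as a refinement of the miniasm draft from corrected reads. I will digest its contigs computationally and align them to the map, keeping even weak placements. Next I will number the map fragments in order for each chromosome and label each read with the fragments spanned by its best contig alignment. Reads on unplaced contigs stay unlabeled. After renumbering within chromosomes to close unused labels, I will reassemble with Kermit, which drops overlaps between reads lacking shared or adjacent labels. Label propagation stays off because it can lose sequence.

I expect a modest gain, perhaps a tenth. Real maps contain errors, so I will confirm any improvement against the unguided draft.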